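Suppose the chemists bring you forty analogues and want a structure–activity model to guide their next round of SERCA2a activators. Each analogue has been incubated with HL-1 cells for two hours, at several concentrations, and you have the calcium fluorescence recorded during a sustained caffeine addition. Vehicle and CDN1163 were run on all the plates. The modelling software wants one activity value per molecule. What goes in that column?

Choose carefully, because the model will learn whatever that number rewards. Give it area under the curve, and you may teach your chemists to obstruct calcium clearance. Remember, under caffeine the store cannot hold calcium. Height tells you what was stored, while the tail mostly tells you about sodium–calcium exchange.

What about percent of CDN1163? Well, that compound can itself drag half-decay from seconds to tens of seconds, so its height may be inflated too. Other activators raise the peak without that tail. We don't know that it inhibits the exchanger, or how widely the slowing holds, so inspect your own controls.

Build two columns. In the first, put peak minus baseline as a percentage of that plate's mean vehicle response. In the second, put each well's time to fall halfway from peak to baseline. Set aside doses with marked slowing. Double the vehicle time is a starting guess.

Now give the model each analogue's maximal remaining amplitude, handling bell-shaped curves separately. Before anyone starts synthesis, confirm the leaders in a microsomal ATPase assay.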